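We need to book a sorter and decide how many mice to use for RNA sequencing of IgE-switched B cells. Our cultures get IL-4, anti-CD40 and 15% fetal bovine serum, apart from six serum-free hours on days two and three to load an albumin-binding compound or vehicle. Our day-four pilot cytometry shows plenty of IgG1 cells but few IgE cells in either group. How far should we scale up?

Most people would divide the cells needed by the pilot yield, but your yield is probably depressed. Serum glucocorticoids support IgE switching, and two six-hour withdrawals reduce it while sparing IgG1.

First repeat the pilot with 100 ng/mL corticosterone in both groups during both loading periods. This restores the steroid signal without adding protein. Adjust the dose until vehicle IgE matches a continuous-serum control, and keep it identical across groups, since steroids affect transcription. Then divide the IgE cells required by the new sortable yield per mouse for each group.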